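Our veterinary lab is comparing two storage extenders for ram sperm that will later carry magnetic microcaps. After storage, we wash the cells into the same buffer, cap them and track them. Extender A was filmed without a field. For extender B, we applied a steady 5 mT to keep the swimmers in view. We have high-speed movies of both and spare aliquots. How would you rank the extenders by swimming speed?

First refilm the aliquots under matching field conditions, because the field alone could make B look better. In capped bull sperm, steering at this strength can raise speed by roughly 60% without quickening the beat. Restricting the head's sideways rotation probably changes the shape of the flagellar wave. Evidence is sparse and rams may differ, so simply dividing B by 1.6 would be unsafe.

Use one cap design throughout, since cavity shape affects beat frequency. Record each extender at both zero and 5 mT, using three-second clips at about 500 frames per second. Derive speed, v, after smoothing positions over 0.1 seconds. For frequency, f, subtract a moving average from the cap's orientation and locate the spectral peak. Tabulate v, f and v/f for all four groups.

A field effect should appear mainly in v/f and reverse when you switch off during a track. Watch unoccupied caps as well to exclude magnetic pulling. Then rank the extenders at the field you will actually use.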